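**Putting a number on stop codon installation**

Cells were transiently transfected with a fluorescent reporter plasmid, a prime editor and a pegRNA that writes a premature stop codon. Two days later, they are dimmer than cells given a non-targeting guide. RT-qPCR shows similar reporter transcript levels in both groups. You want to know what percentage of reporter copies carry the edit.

Do not read the dimming as percent editing, because it tends to run high. A nickase targeted to a reporter can lower its protein without editing it or reducing its mRNA, so neither the non-targeting guide nor RT-qPCR excludes this background.

Repeat the transfection, adding a group with the same pegRNA and Cas9 H840A nickase lacking reverse transcriptase. Using normalized signals, calculate background as 1 − (nickase/non-targeting). Collect DNA in parallel and deep-sequence the target. Report efficiency as reads with exactly the intended edit divided by all aligned reads, listing indels separately.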